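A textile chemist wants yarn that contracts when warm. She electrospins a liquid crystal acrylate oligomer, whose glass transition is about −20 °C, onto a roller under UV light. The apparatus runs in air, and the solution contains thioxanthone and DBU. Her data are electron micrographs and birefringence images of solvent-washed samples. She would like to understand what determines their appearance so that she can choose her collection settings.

These fibers land some 40 degrees above their glass transition, so only gelation can stop them flowing. Each image therefore records what survived until the gel time, t.

In a simple model, retained alignment is exp(−t/τ), where τ is the relaxation time. Fusion similarly grows with t/f, where f is the time needed to merge. Cooling lengthens τ and f, which looks helpful if t is treated as fixed. But t depends on propagation, end-group mobility and oxygen inhibition, all of which warmth may shift favorably. If heating shortens t by a larger factor than τ and f, both ratios fall and both images improve. Generic activation energies can miss this combined effect.

She should therefore start with the roller near 50 °C, below the uncured clearing point, and shorten t further with 8–16% thioxanthone and 12–20% DBU by oligomer mass under 365 nm light at 0.4 W/cm².

This mechanism is inferred from sparse evidence. To test the direction, she should collect with and without heat, wash in dichloromethane, and compare shape and birefringence separately.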